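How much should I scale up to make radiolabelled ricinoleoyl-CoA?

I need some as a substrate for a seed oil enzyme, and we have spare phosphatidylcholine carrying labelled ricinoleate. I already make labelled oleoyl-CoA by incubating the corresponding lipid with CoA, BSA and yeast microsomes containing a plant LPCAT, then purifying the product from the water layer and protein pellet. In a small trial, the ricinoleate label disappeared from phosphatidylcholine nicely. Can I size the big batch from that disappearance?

Best answer: No, because almost none of that label will still be attached to CoA. The yeast membranes contain thioesterases that split ricinoleoyl-CoA roughly five times as fast as oleoyl-CoA. BSA rescues your oleoyl product but does little for this one, and adding cold oleoyl-CoA will not save it. Your missing label is most likely free ricinoleic acid in the chloroform layer, so keep that layer.

Run this pilot before committing your stock.

1. Incubate a little ricinoleoyl-CoA, if you can borrow some, with empty-vector microsomes at your usual BSA concentration. Compare its survival with that of oleoyl-CoA.
2. Deliver 9 nmol of labelled lipid to freeze-dried microsomes, about 40 µg protein, from yeast lacking its own LPCAT. Add 200 nmol CoA, 1 mg BSA and 10 nmol cold oleoyl-CoA in 100 µl phosphate buffer, pH 7.2. Leave it for an hour at 30 °C.
3. Include an empty-vector tube and a tube with more dithionitrobenzoic acid (DTNB) than there are free thiols. DTNB scavenges CoA, so it should nearly abolish LPCAT-driven release while leaving CoA-independent phospholipase activity.
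4. Extract with acetic acid and chloroform/methanol. Run the chloroform layer on a thin-layer plate and count the ricinoleic acid.
5. Wash the water layer and protein pellet three times with chloroform. Saponify them together, acidify, extract, separate and count to measure surviving acyl-CoA.
6. Calculate transfer as (acyl-CoA dpm + free acid dpm − empty-vector dpm) / specific radioactivity.

That total tells you how well the enzyme worked. Your direct preparative yield is only the surviving acyl-CoA, and you should expect traces.

To get a usable amount, recover the free ricinoleic acid and attach CoA in a separate reaction, either chemically or with an acyl-CoA synthetase. Try that conversion on a small portion first, then size the batch from the intact ester you actually recover.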